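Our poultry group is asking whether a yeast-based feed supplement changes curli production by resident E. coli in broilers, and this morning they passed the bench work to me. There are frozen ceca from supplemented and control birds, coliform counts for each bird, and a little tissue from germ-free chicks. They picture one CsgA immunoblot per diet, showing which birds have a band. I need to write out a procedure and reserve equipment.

Ordinarily I would treat once with formic acid and look for monomer, but in cecal tissue that can leave nearly all the detectable curli in the well. Both diets could look negative whatever the bacteria were making.

I am therefore booking the acid-rated freeze-dryer for four days. From each bird, 50 mg of frozen powder gets boiled in SDS, pelleted and washed. Each pellet then needs three complete passes, each consisting of 500 µL fresh 90% formic acid added in the hood, one hour at −80°C and 24 hours of drying. The residue goes into 50 µL of sample buffer, and I load 20 µL of supernatant straight away, unboiled.

I will leave the stacker on for transfer and check the wells, the monomer near 16 kDa and the dimer. Well-only signal that germ-free tissue lacks means further passes.

This is untested for chicken E. coli, so I will check that signal moves into bands across zero, one and three passes. Any diet comparison stays qualitative and must take the coliform counts into account.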